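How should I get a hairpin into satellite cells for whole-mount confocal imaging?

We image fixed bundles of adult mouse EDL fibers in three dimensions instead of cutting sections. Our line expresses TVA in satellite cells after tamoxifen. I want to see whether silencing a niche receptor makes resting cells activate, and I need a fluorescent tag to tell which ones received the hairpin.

Best answer: People usually damage the muscle so RCAS has dividing targets, but damage itself ends quiescence. Instead, inject concentrated RCAS carrying mCherry and your hairpin into the tail vein three days running, beginning three days after tamoxifen. That can label enough cells without injury. Wait three weeks, and fix before teasing bundles. Expect scrambled-labeled cells to be above 95% Pax7+ and below 5% MyoD+, then look for increased MyoD and labeled fibers per labeled single cell after knockdown. Labs report uneven results, so first check that your bundles contain enough red cells.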